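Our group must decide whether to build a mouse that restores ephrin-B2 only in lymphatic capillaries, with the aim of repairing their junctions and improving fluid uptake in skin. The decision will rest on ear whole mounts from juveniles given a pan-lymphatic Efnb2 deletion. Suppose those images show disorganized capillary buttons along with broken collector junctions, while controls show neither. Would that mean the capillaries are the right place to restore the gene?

Test a collector-targeting, capillary-sparing deletion before committing to the rescue mouse. The need for it follows from what produces a capillary's junction pattern.

That pattern can depend on the gene in the capillary's own cells and on conditions in the network it drains into. Pan-lymphatic deletion changes both together. The difference from controls could therefore be local, indirect or a mixture, yet your rescue strategy assumes that correcting the local part will be enough.

The indirect possibility is a serious one. When Efnb2 is deleted at three weeks with Pdgfb-CreERT2, which targets collectors and blood vessels but normally spares lymphatic capillaries, ear capillary buttons look disorganized two weeks later. Collector damage is the probable cause, and a capillary-only rescue would leave those collectors mutant.

To separate the possibilities, you need damaged collectors beside untargeted capillaries. Run the sparing deletion on the same schedule as the pan-lymphatic one, and use R26-mTmG to map recombination in the ear at that induction age.

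Because the spared capillaries are now under test, they cannot supply their own baseline. Include induced Cre-positive control littermates, stain all ears for VE-cadherin and LYVE1, and score matching capillaries without knowing genotype. Because mutant collectors gain LYVE1, require a blind end before counting a vessel as a capillary.

Next, read the scores against the reporter. Defects restricted to labeled cells point to local deletion. Abnormal unlabeled capillaries point to an indirect effect, though a silent reporter neither guarantees an intact gene nor identifies the source.

The decision follows from this comparison. If spared capillaries stay normal despite collector damage, there is no detectable spread under those conditions, and capillary rescue has a better rationale. If they are abnormal, as you should expect here, the pan-lymphatic images neither establish nor exclude a local requirement. In that case, do not commission the capillary-only rescue mouse on the strength of those images.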